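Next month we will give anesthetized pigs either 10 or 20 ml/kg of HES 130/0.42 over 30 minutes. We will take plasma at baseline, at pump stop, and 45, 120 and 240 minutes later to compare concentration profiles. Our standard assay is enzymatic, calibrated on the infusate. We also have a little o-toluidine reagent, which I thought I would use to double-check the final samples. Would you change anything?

Yes, order enough o-toluidine for every sample and base both profiles on it. Checking only at 240 minutes would leave your peaks underestimated. The enzymatic assay overlooks substituted glucose, and the starch in your pigs will have undergone most of its rise in substitution before pump stop. Plan on o-toluidine being around 15–30% higher across your whole post-infusion schedule.

Prepare samples and infusate standards together by digesting with hot alkali, precipitating with ethanol, hydrolyzing with acid and neutralizing. Put each hydrolysate through both assays. From enzymatic glucose U and total glucose T, calculate substitution as 1 − U/T, which should be close to 0.42 for the infusate.

Draw extra baseline plasma for your agreement control, spike it on ice, and work it up straight away. Pump-stop plasma must never be your control or scaling reference.

For each dose, analyze the step from infusate to pump stop separately from what follows. Add a mid-infusion draw if the onset interests you. Evidence across doses is sparse, so let your own pairs establish each gap.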